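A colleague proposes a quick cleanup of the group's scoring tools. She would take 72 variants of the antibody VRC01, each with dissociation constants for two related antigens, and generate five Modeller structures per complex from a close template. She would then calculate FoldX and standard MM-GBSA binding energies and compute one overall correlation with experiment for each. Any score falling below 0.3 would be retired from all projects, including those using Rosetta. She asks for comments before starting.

A quick verdict would blame the scores for weakness that can come from the structures. In VRC01 variants complexed with two related antigens, FoldX reaches about twice the correlation with affinity on Rosetta structures that it reaches on Modeller structures, even with matched preparation. MM-GBSA, a physics-based estimate, also depends on the builder there when its weights are fixed. Her cutoff could therefore retire a tool that serves the Rosetta projects usefully.

The single overall correlation adds another problem. Scores for the two antigens can sit on different baselines, enough to turn a positive relationship negative when they are merged. With VRC01, Modeller produces much bigger shifts of this kind than Rosetta.

I recommend that she divide the variants into 52 for comparison and 20 for confirmation, with strong and weak binders in both groups. She should generate ten structures per complex in Modeller and another ten in Rosetta. The template, energy minimization and preparation for each score must match, including RepairPDB ahead of FoldX.

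For every combination of builder and score, she should average over each variant's structures and correlate the result with ΔG = RT ln Kd, looking within each antigen first. A plot of correlation against ensemble size will tell her whether to stop. If it is still gaining at ten, she should build twenty.

She should then attach a confidence interval to the difference between builders by repeatedly resampling whole variants and recalculating both correlations. Two bare coefficients would not show whether a few extreme variants account for the lead. Her expectations should also be modest, because even the strongest combinations in this system correlate only moderately.

An interval too wide to read means she needs more variants. A clearly negligible difference means she can use the less expensive builder and replace any score that does poorly with both. A distinct gap means she should select builder and score as one package, confirm it on the remaining 20 variants, and adopt it for the group's VRC01 work.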